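Autometallography is a stain for locating traces of metal in tissue. Despite its sensitivity, brain sections that it leaves blank often show silver or mercury by mass spectrometry, probably because it develops only certain inorganic deposits.

Sequencing a drug-target gene can predict antibiotic susceptibility in the cattle bacterium Mycoplasma bovirhinis. However, primers based on the reference strain miss a divergent second copy, which may alone carry the telling mutation. Both methods report on one form while seeming to cover all.

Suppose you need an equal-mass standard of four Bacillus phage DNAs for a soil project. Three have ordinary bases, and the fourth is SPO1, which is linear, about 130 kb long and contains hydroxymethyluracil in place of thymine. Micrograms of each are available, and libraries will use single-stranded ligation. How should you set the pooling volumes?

These stocks differ chemically, so an assay calibrated on one kind may shortchange another. A DNA dye could be as selective as the stain or primers, though it would give a low value instead of a blank. You would then add too much SPO1 and mistake the surplus for library bias.

For SPO1 this is only a suspicion. The precedent is T4, whose glucosylated, hydroxymethylated DNA apparently reads threefold low on Qubit and takes roughly two to three and a half times its nominal ligation share. SPO1 needs its own factor.

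1. Remove RNA and free nucleotides.
2. Measure each stock by absorbance and Qubit.
3. Divide SPO1's absorbance-to-Qubit ratio by the typical ratio of the others.
4. If the result is well above one, pool by absorbance. Otherwise, either reading will serve.
5. Keep the ligation method, since displacement amplification can severely deplete modified DNA.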